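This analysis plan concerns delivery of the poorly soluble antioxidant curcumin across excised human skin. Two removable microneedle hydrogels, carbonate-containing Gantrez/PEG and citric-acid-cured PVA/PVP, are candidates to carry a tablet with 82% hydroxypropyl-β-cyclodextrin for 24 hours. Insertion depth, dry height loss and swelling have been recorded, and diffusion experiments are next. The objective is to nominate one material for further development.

Dry strength does not establish that a hydrogel will survive its reservoir. Cyclodextrin-rich tablets can detach Gantrez/PEG tips in skin while sparing PVA/PVP, although the evidence is slight and needs confirming in human tissue. Our primary outcome will therefore be tip loss per replicate for each gel and tablet combination, defined as 100 × needles missing tips / original needles. We will score it at 24 hours, examining arrays and unwiped skin microscopically. Loss absent from matched glucose controls will be read as probable incompatibility. Only combinations removed whole will enter the permeation comparison.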